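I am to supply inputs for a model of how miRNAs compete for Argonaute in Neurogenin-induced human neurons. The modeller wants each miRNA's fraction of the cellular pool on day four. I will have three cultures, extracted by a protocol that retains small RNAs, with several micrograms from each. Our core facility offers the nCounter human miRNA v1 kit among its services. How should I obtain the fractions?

Losing short RNAs wholesale during extraction would be my first fear, but the protocol covers that. What remains is that I need to compare unlike sequences with one another. A single assay can respond weakly to some of them, and their portion then gets credited to the rest. I remember that cloning plant transcripts can make a minor form look dominant with one primer, probably because the forms' untranslated leaders differ, while another primer reverses the result.

If I used only the panel, it would be my single primer. The model could lose its strongest competitor and hand that Argonaute to minor species. I couldn't deduce which miRNA is vulnerable, but there is a specific warning: v1 can fail to detect miR-124 where qPCR says it dominates induced neurons. That rests on little evidence and has no known explanation.

So I'll use the panel for breadth, and write a qPCR list from neuronal biology before seeing any counts, with miR-124 first. On the same RNA I'll assay two anchors, perhaps miR-96 and miR-9 if both read well on both platforms. For anything missed, I'll calculate anchor counts × 2^(anchor Cq − target Cq) and average over anchors. Then I'll recompute all fractions and send them with the spread between anchors, marking the substituted values as approximate.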